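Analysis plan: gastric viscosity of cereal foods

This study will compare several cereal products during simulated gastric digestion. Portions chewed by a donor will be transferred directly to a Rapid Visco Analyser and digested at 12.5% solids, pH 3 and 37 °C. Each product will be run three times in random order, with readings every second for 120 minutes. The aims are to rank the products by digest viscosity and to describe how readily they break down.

Readings represent the digest only once the bolus disperses, and a cohesive bolus can circle a smooth cup on the paddle without dispersing. All analysed runs will therefore use the standard paddle with three vertical plastic wall baffles (1 × 1 × 50 mm, 120° apart). These leave about 1 mm of clearance and provide stationary edges that break the lump.

Because this arrangement is not widely validated, a pilot will confirm free rotation, secure attachment in warm acid and the visible absence of a riding lump. Speed will start at 120 rpm, and both speed and baffles will be fixed after the pilot.

The primary outcome will be final baseline apparent viscosity, interpreted comparatively because the geometry is modified.

The secondary outcome will be the time at which spikes cease in the unsmoothed trace. Spikes probably reflect fragments caught between paddle and baffle, so they will be retained as qualitative evidence of disintegration, without inferring fragment size or count. Same-day wet sieving of digests neutralised with bicarbonate will provide an independent check.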